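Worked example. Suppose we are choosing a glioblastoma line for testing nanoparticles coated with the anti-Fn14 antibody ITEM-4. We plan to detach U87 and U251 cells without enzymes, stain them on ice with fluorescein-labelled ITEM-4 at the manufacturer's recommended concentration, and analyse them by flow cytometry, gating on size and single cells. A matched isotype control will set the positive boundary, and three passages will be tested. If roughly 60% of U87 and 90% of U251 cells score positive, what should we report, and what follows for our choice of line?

Let's start with what the cytometer sees, which is green light from bound antibody plus the cell's own fluorescence. We call a cell positive when that total crosses the isotype boundary. Without Fn14, we would expect only the percent or so that our gate allows, so 60% and 90% indicate real binding. Sticky dead cells could contribute, but after gentle detachment they are unlikely to explain that much.

What could hide the signal? Fluorescein is fairly dim, these large cells autofluoresce in the same channel, and the recommended concentration may not saturate the receptor. Every U87 cell could carry Fn14 while 40% remain below the boundary. This takes very little: for a single peak of the same width, moving from 60% to 90% requires a shift of only about one standard deviation, perhaps roughly twofold in brightness. A brighter label or different clone could therefore change both percentages, and so could a difference in background between the lines. Repeating passages wouldn't reveal that.

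So we report that about 60% of U87 and 90% of U251 cells stained above isotype with this reagent, alongside histograms and background-subtracted median intensities. We shouldn't report those as the fractions carrying Fn14. Unless U87 shows two distinct peaks, the likelier reading is that most cells in both lines express it, with weaker staining in U87. U251 is a sensible first choice if its median agrees, but U87 remains a plausible target, especially for multivalent particles. Titrated ITEM-4 with a brighter label, checked against Fn14-knockout cells, would show whether any are truly negative.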